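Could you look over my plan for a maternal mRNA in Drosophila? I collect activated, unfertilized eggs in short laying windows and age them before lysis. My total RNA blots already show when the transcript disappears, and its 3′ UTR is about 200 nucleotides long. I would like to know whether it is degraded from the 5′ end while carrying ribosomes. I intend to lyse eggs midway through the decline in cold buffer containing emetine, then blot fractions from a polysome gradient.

Your plan is suitable as it stands. In cells that are transcribing an unstable mRNA, new full-length molecules dominate the blot, and stopping transcription for about one half-life before arresting ribosomes helps reveal the fragments. Your unfertilized eggs rely on a maternal stock that is not being replenished, so a transcription inhibitor has no supply to cut off.

Harvest when roughly half the transcript remains, as you propose. Dechorionate the eggs, homogenize them quickly in your cold emetine buffer with RNase inhibitor, and clear the extract. Separate it on a 15–40% sucrose gradient while recording absorbance. Blot RNA from each fraction and probe the 5′ and 3′ parts of the coding region separately.

Shortened species in polysome fractions that react only with the 3′ probe would support 5′ to 3′ decay behind ribosomes. Eggs also contain heavy storage particles, so check that the signal moves to lighter fractions when you dissociate ribosomes with puromycin and high salt in a parallel extract made without emetine.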